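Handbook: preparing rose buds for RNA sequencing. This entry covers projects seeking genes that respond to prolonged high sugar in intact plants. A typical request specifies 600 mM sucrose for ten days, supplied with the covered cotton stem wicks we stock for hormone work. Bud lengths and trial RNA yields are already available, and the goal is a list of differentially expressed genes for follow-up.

1. Replace the wicks with leaf feeding and keep the requested dose. Sugar at 300 mM or above can crystallize on covered cotton. Genes could then appear unresponsive because too little sucrose arrived.
2. Dissolve sucrose at 205 g/L and secure a filled 1.5 mL tube beside the leaf at the sampling node, so that entry is close to the bud.
3. Take off every leaflet except the basal pair. Cut the rachis, the leaf's central stalk, and immerse it immediately to limit air entry.
4. Replenish the tube so the tip never dries. After seven days, cut back 0.5 cm and reimmerse at once, which renews the absorbing surface.
5. Treat reference plants identically with mannitol of equal osmolarity, because wounding and osmotic stress also alter transcription.
6. Confirm arrival before paying for libraries. In spare plants, supply about 3% of the sucrose as ¹³C-sucrose and compare enrichment with water-fed plants. Sample buds as well as stems, since stem labeling does not prove bud import.
7. Weigh tubes against an evaporation blank until harvest, because delivery beyond day eight is unverified.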